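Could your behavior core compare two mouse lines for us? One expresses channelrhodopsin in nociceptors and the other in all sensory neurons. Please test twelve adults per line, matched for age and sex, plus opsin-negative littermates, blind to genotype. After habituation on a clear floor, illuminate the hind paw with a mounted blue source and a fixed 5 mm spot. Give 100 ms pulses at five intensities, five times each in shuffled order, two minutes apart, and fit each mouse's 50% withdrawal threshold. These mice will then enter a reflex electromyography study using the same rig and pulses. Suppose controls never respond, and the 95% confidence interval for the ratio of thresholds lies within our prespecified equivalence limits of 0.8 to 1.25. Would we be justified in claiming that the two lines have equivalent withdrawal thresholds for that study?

A mouse can lift its paw because it sees a flash, hears the apparatus or feels the skin warm, and any of these could give two different lines the same apparent threshold. Opsin-negative littermates receive all of those cues and never respond. The withdrawals can therefore be attributed to channelrhodopsin, and their silence also shows that spontaneous movements are rarely being scored as responses.

The mounted source and fixed spot keep delivery comparable, and blinding protects both aiming and scoring. Shuffled intensities and two-minute gaps make sensitization or habituation unlikely to favour either line. Five trials at each intensity give only a rough threshold for one animal, but that scatter contributes to the confidence interval across mice. An interval contained within prespecified limits is positive evidence of equivalence. Thresholds would be poorly defined if the mice responded to every pulse or to none, but that would be evident in the fits, and nothing given suggests it.

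The lines may well reach their thresholds by different routes. Light will recruit touch afferents as well as nociceptors in the broadly expressing line, and opsin levels may differ. A paw lift could thus reflect different sensations, and a 100 ms pulse may conceal differences in which fibres act first. That would undermine a claim of equal nociceptor sensitivity or equal pain. The proposed claim, however, concerns only the intensity that produces withdrawal half the time, which is measured directly whatever fibres are responsible.

Would the result carry over to the next study? Optical thresholds depend on pulse duration, spot size and the light path, so a change of apparatus could separate the lines. Here the mice, rig and pulses all stay the same. Electromyography may reveal different latencies or response sizes, but those would be compatible with matching behavioural thresholds.

The comparison can proceed as designed. Given the stated outcome, the claim is well justified that the two lines have equivalent withdrawal thresholds, within a ratio of 0.8 to 1.25, under the stimulation conditions to be used in that study.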